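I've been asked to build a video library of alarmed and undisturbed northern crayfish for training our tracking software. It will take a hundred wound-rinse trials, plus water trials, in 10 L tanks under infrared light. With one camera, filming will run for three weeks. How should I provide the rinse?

I need something perishable on many separate days, and my instinct is to keep remaking it. But that assumes preservation erases it, and detectable traces often withstand more than expected. Short DNA, for example, unaccountably stays with lightly fixed p53 protein in a detergent gel that ought to strip it off. If I'm similarly wrong about the freezer, I'll kill a donor every filming day and add donor variation to the footage for nothing.

In fact, this rinse can still provoke alarm after about a month frozen, though the reason is unknown. I'll take 100 mL from each of three donors, filter, pool, and put daily portions straight into the −20°C freezer. Each trial gets 20 mL of a tenfold dilution, within 3.5 hours of thawing. Since other labs get inconsistent results, I'll hand-score cue against water every week before labeling any clips "alarmed".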